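A virologist would naturally expect an inhibitor to do most when present longest. Yet blocking the acidification of cell compartments throughout infection can leave virus yield intact, while starting midway cuts it sharply. Compensation by the cells is one possibility.

Human volunteers also defy that expectation. A social stress test that provokes repetitive negative thinking once may not do so weeks later, possibly because nothing about it is new. Both responses are weaker in the already exposed.

**Exercise**

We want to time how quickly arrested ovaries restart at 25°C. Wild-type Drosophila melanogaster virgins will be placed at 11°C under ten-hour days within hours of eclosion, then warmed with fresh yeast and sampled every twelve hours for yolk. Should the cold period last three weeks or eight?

**Solution**

The longer option trusts extra exposure to secure the starting state, but it also allows time to adapt. With cold as the inhibitor or stressor, and arrest as the response, expect some escape. Yolk already present would be credited to warming, making the restart look too fast.

Choose three weeks. Unlike the stress test, cold doesn't work best at the outset: roughly half the females have yolk at one to two weeks. Incidence bottoms out near three, then regains about half by six to nine without warming. Confirm your strain's timing with forty females each at weeks 1, 2, 3, 4, 6 and 9, scoring stage 8 onward, and start warming at the trough.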